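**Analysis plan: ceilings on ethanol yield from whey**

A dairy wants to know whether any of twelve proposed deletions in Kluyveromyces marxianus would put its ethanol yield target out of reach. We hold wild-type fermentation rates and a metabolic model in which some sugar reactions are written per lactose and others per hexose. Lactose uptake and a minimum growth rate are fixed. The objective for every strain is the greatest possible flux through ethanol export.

A hasty assessment would reject these yields because the sugar reactions use different conventions, and would delay the work for a correction it does not need. Conventions do distort objectives that total many fluxes, including linear and quadratic MOMA. Halving a reaction's coefficients doubles its flux and gives it more influence on the total, which is why distances from a wild type are better measured in metabolite turnover.

Here the objective contains ethanol export alone. Whether an internal step is expressed per lactose or per hexose, it permits the same conversion of material, provided its bounds are in matching units. The ceiling is unaffected.

We will therefore proceed with standard flux balance analysis. For each strain, we will shut the deleted reactions, enforce steady state, uptake, maintenance and minimum growth, and maximize export. Dividing ethanol export by lactose uptake gives the molar yield. Deletions whose ceiling lies below the target will be dropped. The remainder will go on to fermentation, because a feasible yield is not necessarily one that cells achieve.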